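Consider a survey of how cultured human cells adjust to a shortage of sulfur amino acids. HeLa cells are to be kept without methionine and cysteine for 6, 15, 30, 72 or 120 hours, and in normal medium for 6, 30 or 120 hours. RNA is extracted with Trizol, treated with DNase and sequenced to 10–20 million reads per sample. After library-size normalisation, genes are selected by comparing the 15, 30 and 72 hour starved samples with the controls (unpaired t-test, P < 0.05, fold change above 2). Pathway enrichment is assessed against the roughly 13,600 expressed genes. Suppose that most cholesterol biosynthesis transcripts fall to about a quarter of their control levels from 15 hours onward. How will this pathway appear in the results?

A fall to a quarter is two log2 units, twice the distance needed to pass the fold-change cutoff. Because it holds from 15 hours onward, all three selected starvation samples share it, and pooling them does not dilute it.

Could the result hinge on those time points, the twofold cutoff or a t-test with only three samples per group? It could for genes that respond briefly or sit near the threshold, but these do neither. Assuming a rough within-group standard deviation of 0.5 log2 units, t would be about 4.9, against the 2.8 required. Including the 120 hour sample or moving the cutoff to 1.5- or threefold would retain most of the same genes.

The pathway has roughly two dozen members. Even if 1,000 of the 13,600 expressed genes were selected as decreased, chance would place only about two of them on that list, whereas most will be there. Cholesterol biosynthesis will therefore appear as a strongly enriched pathway among the downregulated genes.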